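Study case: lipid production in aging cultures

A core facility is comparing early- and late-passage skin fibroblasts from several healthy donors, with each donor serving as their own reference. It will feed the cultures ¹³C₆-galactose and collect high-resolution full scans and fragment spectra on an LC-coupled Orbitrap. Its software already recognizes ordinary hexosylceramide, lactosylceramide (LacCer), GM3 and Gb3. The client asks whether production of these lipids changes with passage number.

Question 1. How should the cultures be labeled, and which tempting adjustment should be avoided?

Answer. Avoid lowering the glucose. Dilution arithmetic favors doing so, but fibroblast labeling reportedly falls sharply whether glucose is reduced or omitted. A plausible, unconfirmed reason is that cells short of their main fuel build less lipid, and a better spectrometer cannot recover lipid that was never made.

Put about 100,000 cells into each well of a 12-well plate. The next day, go straight to fresh growth DMEM containing 25 mM glucose and 2.5 mM tracer. Harvest both passages together at, for example, 10, 22 and 34 hours. Add internal standards and extract an aliquot holding 30–50 µg of protein.

Question 2. One singly charged LacCer species appears near m/z 862.62. Which signals represent its labeled forms, and how are the other lipids handled?

Answer. Each labeled hexose adds 6.02, so look near 868.64 (M+6) and 874.66 (M+12), using exact masses for narrow extraction windows. Expect the second signal to be more than twice the first. Although LacCer contains only one galactose, UDP-galactose and UDP-glucose interconvert, which labels its glucose even in this medium.

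Extract the same two shifts for GM3, only M+6 for hexosylceramide, and all three shifts through M+18 for Gb3. Amino sugar labeling is minor. To assess passage through LacCer synthase, combine all labeled LacCer, GM3 and Gb3, because the latter two are made from the first.

Question 3. What must be checked before drawing conclusions?

Answer. Verify that label accumulates across harvests and that M+12 leads in labeled LacCer and GM3. Then compare passages within each donor at equal labeling times. A ³H-sphingosine pulse lasting one to two hours can corroborate a decline. Absolute flux cannot be claimed without precursor enrichment.

The medium recommendation has only limited, qualitative backing. To test it, hold tracer constant for 24 hours at 0, 5 and 25 mM glucose, leave the restricted samples undiluted, and calculate both labeled fraction and labeled amount per milligram of protein, since one can improve while the other worsens.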